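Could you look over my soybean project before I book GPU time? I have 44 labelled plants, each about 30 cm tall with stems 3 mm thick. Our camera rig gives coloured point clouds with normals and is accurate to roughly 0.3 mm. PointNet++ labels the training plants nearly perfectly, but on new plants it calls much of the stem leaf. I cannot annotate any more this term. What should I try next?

Spend the first booking on coordinate jitter, at strengths far beyond your rig's error. Noise of 0.3 mm will probably change nothing, whereas 12-33 mm, many times your stem thickness, might add around fifteen points of stem F1.

Set aside validation and test plants, scale everything to unit height, and calculate normals now. Each time a training plant is loaded, perturb every coordinate with independent Gaussian noise, with clipping switched off. Its colours, normals and labels stay as they were, and evaluation plants get no noise.

Run standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, with several seeds each. The stronger settings will turn your soybeans into fuzz, but keep them in. The likely benefit is that the network can no longer memorise positions and must use colour and normals.

Pick a value on the plateau of validation stem F1, going higher if it is still rising. Check that held-out loss has stopped climbing during training. The evidence for this approach is narrow, so confirm the gain on your test plants.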